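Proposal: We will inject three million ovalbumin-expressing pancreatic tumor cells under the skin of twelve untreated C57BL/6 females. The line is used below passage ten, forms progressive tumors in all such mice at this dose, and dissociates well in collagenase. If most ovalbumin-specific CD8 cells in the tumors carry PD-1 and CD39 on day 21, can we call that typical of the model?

Review: A conspicuously foreign graft is going into a host equipped to attack it. Where that attack eliminates some grafts, the survivors make a small and possibly unrepresentative sample. With strongly antigenic tumors, one 200 µg intraperitoneal dose of anti-CD8 at inoculation can prevent such losses, and still leave an abundant infiltrate about three weeks later.

For survivors to mislead us, however, some grafts must fail, and this line grows in every recipient at the proposed dose. Depletion would rescue nothing. Implant as written, without antibody, and analyze all twelve. You could call that marker pattern typical, though it would not establish lost function.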